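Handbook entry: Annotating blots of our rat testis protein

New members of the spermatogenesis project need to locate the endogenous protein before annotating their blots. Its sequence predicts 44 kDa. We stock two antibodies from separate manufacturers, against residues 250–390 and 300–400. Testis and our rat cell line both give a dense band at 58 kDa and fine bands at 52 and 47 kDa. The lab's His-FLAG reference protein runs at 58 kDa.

1. Record all three bands as unassigned. Density reflects abundance, so a rare target may be a fine band beneath a dominant contaminating signal.

2. Add an N-terminal antibody. Our stocked pair overlap at residues 300–390 and could make the same mistake despite their different manufacturers.

3. Blot cells carrying empty vector, untagged cDNA and His-FLAG cDNA with the protein-directed antibodies. Measure against the untagged product, since tags can shift a band further than their weight explains, even onto an off-target.

4. Collect testis at the age of highest transcript abundance, so that weak recognition is still visible.

5. Never skip depletion, which is the deciding control. Silence the gene in the cell line, check the mRNA loss, and run equal amounts of silenced and parental extract beside testis. Inspect each candidate with each antibody.

6. Annotate only a band that drops after silencing, is detected at both termini and agrees with untagged migration. Being lower is no proof in itself. Mark bands that withstand good silencing as probably nonspecific, and leave identities open if silencing was poor.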